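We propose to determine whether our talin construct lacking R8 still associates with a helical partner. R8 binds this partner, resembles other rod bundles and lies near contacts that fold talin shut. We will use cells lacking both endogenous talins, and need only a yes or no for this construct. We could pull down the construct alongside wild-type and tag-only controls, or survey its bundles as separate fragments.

Dimerisation with endogenous talin is the obvious objection, but these cells have none.

More interesting is the removal of a part that may hold others in check. That misleads when the change in signal is read as the missing part's contribution. In talin, deleting a proven site can lift recovery above a masked wild-type baseline, probably by exposing other sites.

That may well happen here, but the authors ask only whether this construct associates with the partner. Binding through a newly exposed bundle is still a yes. Fragments would not tell them what the assembled construct does. I recommend the direct pulldown as proposed, repeated three times and judged against the tag-only control.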